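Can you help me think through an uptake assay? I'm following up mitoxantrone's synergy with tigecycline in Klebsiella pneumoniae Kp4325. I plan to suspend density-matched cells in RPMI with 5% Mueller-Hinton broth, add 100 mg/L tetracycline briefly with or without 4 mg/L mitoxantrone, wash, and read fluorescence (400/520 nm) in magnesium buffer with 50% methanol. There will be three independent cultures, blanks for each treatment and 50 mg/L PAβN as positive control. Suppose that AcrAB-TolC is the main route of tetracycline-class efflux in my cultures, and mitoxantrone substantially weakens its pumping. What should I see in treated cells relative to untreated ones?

Your signal depends on how much tetracycline remains with the cells after washing. Weaker AcrAB-TolC pumping lets more accumulate during loading and less escape during the wash. Methanol then releases the drug, and magnesium forms the fluorescent complex, so the reading should follow the amount retained.

One question is whether tetracycline is a fair stand-in, since it might not share tigecycline's synergy with mitoxantrone. That would matter if its accumulation were governed by a different pump, such as TetA, which handles tetracycline much better than tigecycline. You have specified that AcrAB-TolC is the main route for the class, though, and both drugs are its substrates. Tetracycline only needs to report on that pump, and it can do so without showing the same synergy in a growth assay.

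I also considered optical interference, because mitoxantrone is strongly coloured and your blanks would correct added fluorescence but not quenching. It absorbs mainly around 610 and 660 nm and emits in the far red, well away from your settings. Even the full 4 mg/L, roughly 9 μM, would absorb little at 400 or 520 nm, and washing removes the unbound portion. That is far too little to conceal a substantial change in accumulation. Similarly, although prolonged exposure could kill cells and make them leak, a brief incubation at matched density is unlikely to cause enough loss to reverse the result.

You should see higher blank-corrected fluorescence in mitoxantrone-treated cells than in cells given tetracycline alone, in the same direction as PAβN, though not necessarily by the same amount. Keep the washes cold, quick and consistent to preserve the difference. The increase would demonstrate greater accumulation, as your efflux hypothesis predicts, although increased envelope permeability could give the same result if you were trying to infer the mechanism from this assay alone.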